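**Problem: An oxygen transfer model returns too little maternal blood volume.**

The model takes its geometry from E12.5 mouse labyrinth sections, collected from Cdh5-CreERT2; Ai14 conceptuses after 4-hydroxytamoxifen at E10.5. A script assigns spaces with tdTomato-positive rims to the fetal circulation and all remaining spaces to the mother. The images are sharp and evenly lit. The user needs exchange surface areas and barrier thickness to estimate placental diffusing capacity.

**Remedy:** Reclassify the spaces, because maternal ones also have red rims. Besides fetal endothelium and most hematopoietic progenitors, this pulse labels sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast I. MCT4-positive layer II stays unlabeled.

Image tdTomato with both MCT1 and MCT4 by confocal microscopy. Call spaces on the MCT1 side maternal, and confirm fetal vessels with Endomucin or CD34 on adjacent sections. Then remeasure surfaces and thickness and rerun the model. Evidence is sparse and the error's size is unknown, so compare your old and new masks directly.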